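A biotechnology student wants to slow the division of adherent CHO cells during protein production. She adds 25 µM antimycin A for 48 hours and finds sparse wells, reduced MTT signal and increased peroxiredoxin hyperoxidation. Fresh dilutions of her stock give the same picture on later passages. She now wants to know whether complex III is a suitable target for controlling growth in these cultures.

**Question 1. What has her repetition left untested?**

It has left the reagent untested. Antimycin is a mixture obtained by fermentation, and every dilution carries whatever is distinctive about her lot. Saturating complex III does not prevent other activities from appearing at high doses. Nor does the oxidative marker settle matters, because a lot that halts division and one that spares it can give similar bands. Such disagreement is known from limited work in H9c2 cells, so she must find out directly whether CHO cells show it.

**Question 2. How should she design the next experiment?**

Above all, she should compare about three distinct lots from at least two vendors, noting their numbers and keeping some of the original. Every independent run needs vehicle and a dose series of each lot, with oxygen consumption measured early and late to verify sustained inhibition. She should use one serum batch throughout and then confirm in another.

She should count nuclei at dosing and harvest, calculate doublings as log2(final count/initial count), and subtract the vehicle value from each lot's value. BrdU incorporation will show DNA synthesis, and Annexin V/7-AAD will reveal mild death. MTT alone can miss cell loss if the survivors enlarge. Finally, she should probe ATF4, CHOP and HO-1 with all lots on one membrane. Exceptional induction makes a lot suspect, though there is no established threshold.

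**Question 3. Which outcome would justify pursuing complex III?**

All lots should arrest growth at doses that block respiration, and ideally an unrelated inhibitor such as myxothiazol should do so too. If cells keep dividing under any lot that blocks respiration for the full 48 hours, inhibition is not enough in those conditions. She should then present the lots individually, without claiming an impurity, since the comparison does not identify why they differ.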